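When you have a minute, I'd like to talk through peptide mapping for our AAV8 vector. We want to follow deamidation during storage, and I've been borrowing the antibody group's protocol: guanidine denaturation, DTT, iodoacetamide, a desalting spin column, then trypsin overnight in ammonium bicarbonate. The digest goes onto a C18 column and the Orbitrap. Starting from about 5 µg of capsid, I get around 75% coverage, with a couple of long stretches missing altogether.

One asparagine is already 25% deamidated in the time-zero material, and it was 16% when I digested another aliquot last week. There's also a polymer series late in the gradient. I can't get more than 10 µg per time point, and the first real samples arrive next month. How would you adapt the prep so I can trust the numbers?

The overnight digest is probably creating much of that deamidation. Ammonium bicarbonate drifts alkaline, and asparagines followed by glycine deamidate readily under those conditions. I'd switch to a short digest near neutral pH, with SP3 bead cleanup replacing the spin column, which can lose much of a 5 µg sample.

Denature and reduce in 6 M guanidine with 5 mM TCEP, then alkylate with 15 mM iodoacetamide in the dark, allowing 30 minutes each near pH 7. Dilute the guanidine below 1 M, bind to 50 to 100 µg of beads in 80% ethanol, and wash three times. Digest with trypsin/Lys-C at 1:10 in 50 mM Tris, pH 7.0, for two to four hours at 37 °C, then acidify. If bead recovery is poor, try a low-pH digestion kit.

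The polymer is probably poloxamer 188 from the formulation, particularly if you see both 44 and 58 Da spacings. SP3 should remove most of it. If it also appears in a water-only prep, check your plastics and reagents.

The missing stretches are probably oversized tryptic peptides, so check a theoretical digest and use a separate chymotrypsin or pepsin digest if they contain sites you need. Gaps unique to VP1 may simply reflect its low abundance.

Before the samples arrive, digest one lot for one, two and four hours and overnight. Deamidation rising with time confirms the artefact, and extrapolating to zero estimates the true level. If that remains ambiguous, digestion in oxygen-18 water labels newly deamidated sites, though you must account for C-terminal labelling. Check integration too, since the native peptide's first carbon-13 peak lies only 0.019 Da from the deamidated mass. Separate them chromatographically and sum the Asp and isoAsp forms.

Finally, run triplicate preps on three days to learn what change you can detect. Split each time point into two 5 µg digests, alongside a reference aliquot stored at −80 °C.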